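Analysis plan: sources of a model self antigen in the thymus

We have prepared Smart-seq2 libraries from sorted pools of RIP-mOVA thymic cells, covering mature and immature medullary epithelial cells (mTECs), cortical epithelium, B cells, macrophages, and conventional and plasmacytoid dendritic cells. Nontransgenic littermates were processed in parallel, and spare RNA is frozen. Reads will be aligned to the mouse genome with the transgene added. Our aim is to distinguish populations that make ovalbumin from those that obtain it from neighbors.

Ova read counts alone will not define a producer. Smart-seq2 copies polyadenylated RNA from either strand, and its standard libraries lose the original orientation. Ordinary qPCR shares this ambiguity. It detects Ova in multiple antigen-presenting subsets of RIP-mOVA thymus, including dendritic cells, but only in mature mTECs of RIP-OVAhi thymus. We will therefore presume no subset negative on the basis of the promoter or of chimeras that trace tolerance to stroma.

1. We will tabulate Ova reads for every population against its nontransgenic counterpart and confirm the pattern by qPCR.
2. We will express Ova and Epcam qPCR signals as 2^(−ΔΔCt), normalized to a reference gene and to mature mTECs. Ova far above Epcam will argue against epithelial carryover, although it will not identify the strand.
3. For the deciding measurement, we will divide the spare RNA among three reverse transcriptions. The Ova reverse primer will copy sense RNA, the forward primer will copy antisense RNA, and enzyme without primer will measure self-priming. We will adopt tagged primers if that background is substantial. DNase treatment and no-RT controls cannot replace this step.
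4. Standard curves will give sense (S) and antisense (A) copies above background. We will report S for each population, with S/(S+A) wherever there is signal.
5. We will check the assignments by in situ hybridization for sense Ova together with epithelial and dendritic cell markers.
6. Freshly sorted populations will be cultured with ovalbumin-specific T cells without added peptide. Only those that stimulate while lacking sense transcript will be classed as having acquired antigen.

Antisense transcription is a plausible explanation, but true dendritic cell expression remains possible. The strand assay also needs validation, which we will perform with known RNA of each orientation. If the source stays ambiguous, we will test transfer in RIP-OVAhi after verifying its restriction, noting that its antigen is secreted rather than membrane-bound.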